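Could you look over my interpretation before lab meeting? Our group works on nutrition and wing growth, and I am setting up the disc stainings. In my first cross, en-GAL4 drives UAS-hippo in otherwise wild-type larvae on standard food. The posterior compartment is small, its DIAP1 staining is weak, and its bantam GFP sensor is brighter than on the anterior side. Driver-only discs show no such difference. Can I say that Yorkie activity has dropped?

A quick call from those two markers could wrongly blame Yorkie if you had hyperactivated TOR. High TOR lowers both DIAP1 protein and bantam activity without detectable loss of Yorkie activity, so that experiment needs transcriptional reporters and, if readouts conflict, enhancer occupancy. Inhibiting TOR also needs care, because Yorkie in the wing pouch becomes more nuclear and less phosphorylated while its binding and output fall.

Your transgene, however, is Hippo itself. Hippo activates Warts, which phosphorylates Yorkie and keeps it out of the nucleus. DIAP1 and bantam are useful readouts of this direct manipulation, so go ahead with your interpretation.

Image both genotypes with identical settings. Measure each marker in matched anterior and posterior regions of intact epithelium, avoiding dying cells. Calculate one posterior-to-anterior ratio per marker per disc, and compare these with the driver-only ratios. Remember that a brighter sensor means less bantam activity.

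If the differences hold across discs, tell the lab that Hippo overexpression reduced Yorkie activity.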